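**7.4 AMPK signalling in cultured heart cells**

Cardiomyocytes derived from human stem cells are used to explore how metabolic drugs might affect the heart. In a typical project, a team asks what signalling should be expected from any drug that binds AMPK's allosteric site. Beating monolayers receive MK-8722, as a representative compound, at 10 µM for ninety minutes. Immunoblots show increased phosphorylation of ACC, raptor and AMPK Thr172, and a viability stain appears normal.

These observations cannot yet be assigned to the binding site. At this concentration MK-8722 can reduce respiration without killing cells. AMP then accumulates and stimulates AMPK by a second route, which other drugs of the class need not share.

The remedy is to use no more compound than the substrates require. Prepare a series spanning 0.1 to 10 µM, keeping the medium and exposure time unchanged, with vehicle and phenformin as resting and energy-stressed controls. Repeat the three blots. Adopt the smallest dose at which ACC and raptor are strongly phosphorylated and Thr172 remains near its resting level. For MK-8722, this is generally around 1 µM or below, although evidence covers few cell types and each compound needs its own series.

An increase at Thr172 calls for investigation, but it can also reflect direct protection from phosphatases. Follow it up by measuring oxygen consumption or adenylate energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP). A fall indicates stress. A steady charge is less conclusive, because active AMPK can buffer mild ATP loss.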